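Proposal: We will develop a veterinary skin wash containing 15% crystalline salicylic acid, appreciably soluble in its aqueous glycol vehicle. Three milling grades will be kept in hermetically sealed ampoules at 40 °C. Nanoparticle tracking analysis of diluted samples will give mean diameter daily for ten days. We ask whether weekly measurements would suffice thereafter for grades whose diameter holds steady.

Review: Evaporation is the obvious concern in a warm cabinet, but sealed ampoules dispose of it. What troubles me is letting a population mean set the schedule. When only a few members change, the rest hold that mean nearly still. Psychologists see this when a demonstration is hidden and some people, nobody knows why, copy even its unrewarded choices. Averaged, their distinct strategy passes for general forgetting.

Your counterpart would be a few large crystals among countless small ones, and they may never reach the tracking field. You might relax monitoring of a grade that has already failed.

In concentrated nanosuspensions, micron-sized needles can appear behind reassuring size, polydispersity, zeta potential and redispersibility results. The finest grade may succumb first, particularly in warm storage. I can only suspect this for your drug and instrument, so test it before fixing intervals. Inspect undiluted, redispersed samples at 200× and 500× initially and on day ten, discarding grades with needles above 2 µm. Move only clear grades to weekly sampling, and include microscopy every time.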